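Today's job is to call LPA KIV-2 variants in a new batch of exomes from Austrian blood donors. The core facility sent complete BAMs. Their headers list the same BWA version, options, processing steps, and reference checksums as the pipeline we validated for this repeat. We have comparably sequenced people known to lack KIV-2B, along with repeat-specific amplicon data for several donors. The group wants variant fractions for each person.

My first question is where the alignments came from. The genome alignment divides reads between KIV-2 and similar neighbors, and later realignment to one unit cannot undo that division. When the aligner, version, options, or reference differs from the validated setup, all reads need remapping before extraction. Here the headers match on every count. Remapping would repeat work already done, so I will use the BAMs as delivered.

I will start by predicting each donor's subtype. That means counting LPA reads containing a short motif across the T allele at position 86 of KIV-3 exon 1. Our known noncarriers supply the cutoff, which is their mean count plus two standard deviations. The marker was established in Europeans, which suits this cohort, although it will misclassify some people.

Next I will extract reads using strict KIV-2 boundaries and retain multimappers. Donors above the cutoff keep the entire repeat. For everyone else I will leave out the first-exon region of the KIV-2B unit, the third copy in transcription direction, because in noncarriers it attracts reads that probably come from KIV-3. Leaving it out in carriers would badly damage their calls.

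Then I will align the extracted reads to a single unit and call substitutions down to a fraction of about 1%.

For the donors with amplicon data, I will count true positives, false positives, and false negatives and calculate F1 = 2TP/(2TP + FP + FN) separately for each subtype. Existing validation is limited, so this local check is worthwhile. I also expect the KIV-2B variants at exon 1 positions 14, 41, and 86 to have similar fractions within a carrier. If almost every donor has them, I will look for misassigned reads.

The final table will give fractions per donor, with a note that the copy carrying each variant is unknown.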